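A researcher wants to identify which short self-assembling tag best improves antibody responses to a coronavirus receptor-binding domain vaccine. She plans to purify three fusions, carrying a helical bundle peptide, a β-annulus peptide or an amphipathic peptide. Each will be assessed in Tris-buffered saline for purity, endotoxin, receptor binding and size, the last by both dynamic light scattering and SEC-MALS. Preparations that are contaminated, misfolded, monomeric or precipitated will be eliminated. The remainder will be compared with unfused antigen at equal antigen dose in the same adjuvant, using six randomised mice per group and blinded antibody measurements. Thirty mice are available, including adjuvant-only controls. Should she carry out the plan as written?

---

The numbers work, since three fusions, unfused antigen and adjuvant alone make five groups of six. That will resolve only fairly large differences in titre, which is reasonable for a first screen. Endotoxin and misfolding could each distort the ranking, but she tests for both, and dose, adjuvant and observer bias are controlled.

That leaves the rule for eliminating candidates. Discarding monomers makes sense for scaffolds such as ferritin, whose extensive interfaces make particles stable enough that what you measure in buffer is probably what the animal encounters. Short peptides often associate much more weakly, in a way that depends on concentration and surroundings. An assembly could fall apart as it is diluted on the SEC column. Light scattering on the undiluted sample partly covers that, but both measurements still describe the protein in Tris-buffered saline.

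The mice will receive it in adjuvant. Adsorption to a mineral surface or contact with an oil or lipid interface could concentrate a fusion and promote clustering, while dilution after injection could disperse one that looked well assembled. An amphipathic tag might also improve uptake by binding membranes, and any of the tags might add T cell help without assembling. A clean, folded monomer could therefore be the best immunogen. I can't say that one will be, but I am fairly confident that these size measurements cannot rule it out, and she already has enough mice to test all three.

I would change that one rule before proceeding. She should still reject contaminated, misfolded or precipitated material, but immunise with every soluble fusion that passes those checks, including monomeric ones, and use size to interpret the antibody results.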